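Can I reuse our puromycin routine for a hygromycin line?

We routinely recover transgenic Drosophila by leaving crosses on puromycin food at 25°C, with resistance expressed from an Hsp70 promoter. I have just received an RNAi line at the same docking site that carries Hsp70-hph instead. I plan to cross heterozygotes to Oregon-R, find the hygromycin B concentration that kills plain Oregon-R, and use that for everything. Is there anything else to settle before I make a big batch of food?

Finding the dose that kills wild type is the standard approach, but it never tests whether carriers survive. Your puromycin experience doesn't settle that. Even at a single site, leaky Hsp70 expression can suffice for puromycin, G418 and blasticidin while leaving hph carriers unprotected.

Plan on inducing the promoter. A day after adding the parents, stand the vials three-quarters deep in 37°C water for 30 minutes, then return them to 25°C. Do this again on days 3, 5 and 7, remove the parents, and count adults through day 21.

Before making the big batch, run your cross and Oregon-R alone over several doses plus vehicle, heated and unheated, with four vials per condition. Divide each count by its vehicle count under the same heat treatment. You want the lowest dose at which Oregon-R gives nothing and the cross gives about 50%, all carriers by PCR.

Keep that unheated comparison, because the hygromycin evidence is limited to one cassette at one site, and strongly expressed insertions may manage without induction. If heat would confound your RNAi experiment, prefer nptII with G418.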